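Optical traps let biophysicists ask which motor proteins a tiny bead carries, by holding it against a track and watching it pull. Ten tugs in one direction seem convincing. Let the bead tumble, though, and it may pull the opposite way, probably because different motors now reach the track.

Many observations can thus amount to a single trial of the arrangement that they share. Consider how this bears on a scheduling question in medicine.

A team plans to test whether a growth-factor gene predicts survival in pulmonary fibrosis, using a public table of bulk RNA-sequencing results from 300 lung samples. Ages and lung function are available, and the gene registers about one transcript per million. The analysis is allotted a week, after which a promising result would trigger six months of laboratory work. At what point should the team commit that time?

All 300 values will have passed through one processing procedure. Adding observations narrows an error bar without testing anything common to them all. The patients are the tugs, and the software that counts their sequence reads is the bead's orientation.

In the TCGA cancer collection, standard counts of a barely expressed gene can correlate at only about 0.4 and tell different survival stories, probably because a handful of reads are attributed differently. If fibrotic lung behaves similarly, the team could chase a fragile lead or abandon a useful one.

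The commitment should wait for a second, separately processed quantification. The team should name its primary version in advance, measure agreement on the same patients, and fit an identical Cox survival model to each, reporting both effects per standard deviation of expression with their intervals. Similar estimates would show robustness to the processing tested. Conflicting conclusions should be reported as processing-sensitive before anyone books the six months.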